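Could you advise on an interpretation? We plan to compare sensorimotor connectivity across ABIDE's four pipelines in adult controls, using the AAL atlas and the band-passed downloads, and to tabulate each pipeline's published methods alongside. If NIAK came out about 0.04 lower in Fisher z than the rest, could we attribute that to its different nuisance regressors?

Your table will record what the providers meant to do. Whenever data arrive ready-made, what was actually done may differ, and a comparison then contains a variable that appears nowhere in the table.

Here that variable is the band-pass. ABIDE's NIAK series are identical under the filtered and unfiltered labels, whereas the other pipelines were truly filtered. Omitting the filter tends to blur networks slightly. On limited evidence, filtering shifts z by roughly 0.02–0.06, most in the sensorimotor network, so you could be crediting the regressors with a filter's effect.

Download both variants of every pipeline and subtract them, subject by subject, looking for a maximum absolute difference of zero. Next, plot spectra with each site's repetition time, and look for strong attenuation above 0.1 Hz. Then recompute the within-subject gap using unfiltered series throughout. Report the change as the mismatch's contribution, and test the regressors individually against whatever is left.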